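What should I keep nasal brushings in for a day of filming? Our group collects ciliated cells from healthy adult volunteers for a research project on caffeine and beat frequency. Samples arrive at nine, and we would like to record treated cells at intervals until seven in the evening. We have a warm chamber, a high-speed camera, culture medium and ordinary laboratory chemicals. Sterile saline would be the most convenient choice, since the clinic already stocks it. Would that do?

I would not trust saline alone. Mouse tracheal cilia stop within several hours in warm saline, and cold saline quickly reduces the number that beat.

For mouse tissue, the fix is surprisingly small: 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37–37.5 °C. Potassium covers the first couple of hours, and glucose extends beating to twelve, with no added calcium, magnesium or buffer. The evidence is slender, however, and the recipe is unvalidated for human cells.

Split some brushings between that mixture and your established medium, and follow both for the full ten hours. Measure frequency at about 300 frames per second, count beating cells, and check pH and bead movement near intact strips. Normal frequency in scattered survivors does not show that a sample is healthy. Supply calcium or buffer if your question depends on calcium entry or steady pH.

Whichever bath you choose, film an untreated portion from the same volunteer at every time point. Mouse cilia gain roughly a third in frequency with glucose, and a similar drift in your cells could pass for a caffeine effect.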